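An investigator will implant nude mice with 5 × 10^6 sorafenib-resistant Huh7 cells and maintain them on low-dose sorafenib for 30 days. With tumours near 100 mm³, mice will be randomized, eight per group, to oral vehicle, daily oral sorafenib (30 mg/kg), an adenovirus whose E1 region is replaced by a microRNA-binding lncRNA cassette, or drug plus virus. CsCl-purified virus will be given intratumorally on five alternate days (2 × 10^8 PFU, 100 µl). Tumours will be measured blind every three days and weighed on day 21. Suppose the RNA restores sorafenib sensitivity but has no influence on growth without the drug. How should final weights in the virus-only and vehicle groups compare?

Consider what a tumour cell in your virus-only group experiences. It has lived with low-dose sorafenib for a month, and dosing stops at randomization. If drug lingered while the RNA appeared, the cell would briefly receive combination treatment. However, sorafenib's half-life in mice is a matter of hours, while expression takes roughly a day or two to build and resensitization must follow that. Any overlap should be too weak and brief to shift weights at day 21. Vehicle tumours undergo the same withdrawal.

The cell also meets five injections, each delivering roughly a few infectious units per tumour cell, unevenly distributed. Cells along the needle track experience pressure and high particle loads, and nude mice retain macrophages and NK cells that respond to adenovirus. Some local injury is therefore plausible. But without E1 the virus should not sustain a spreading lytic infection, the mice lack effective T-cell clearance, and dosing ends around day nine. A substantial weight difference would need widespread killing or lasting inhibition, which is unlikely with this dose of purified, buffer-exchanged vector.

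You should expect similar final weights in the virus-only and vehicle groups, with at most a small reduction from the virus that is probably lost in the variation among eight mice.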